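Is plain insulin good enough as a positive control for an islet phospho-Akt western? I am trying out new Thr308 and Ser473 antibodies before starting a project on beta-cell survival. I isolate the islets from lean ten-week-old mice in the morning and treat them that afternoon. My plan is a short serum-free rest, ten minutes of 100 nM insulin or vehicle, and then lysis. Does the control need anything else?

Use insulin alone, as planned. Extra help is mainly needed for shipped, cultured human islets, where sustained mTOR/S6K1 feedback can disconnect the receptor from Akt, and adding MSDC-0160 alongside IGF-1 can reconnect it. Even there, reports are mixed and the response needs checking locally. Yours come from lean mice and are used the same day, without transport or prolonged culture, so there is no reason to add a sensitizer. Lyse cold with phosphatase inhibitors, divide each phospho signal by total Akt, and confirm that insulin beats vehicle across independent isolations.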